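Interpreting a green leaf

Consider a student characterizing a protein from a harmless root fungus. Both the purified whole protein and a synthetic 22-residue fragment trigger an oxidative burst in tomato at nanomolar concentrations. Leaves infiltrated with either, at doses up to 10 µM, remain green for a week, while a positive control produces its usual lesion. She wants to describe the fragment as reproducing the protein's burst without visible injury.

Her description is sound. A nonlethal peptide deserves suspicion when its parent protein kills, because a segment may fail in free form yet cause death when fused to a carrier. Mapping death then calls for purified fusions.

Here the whole protein also leaves responsive tissue alive, so no activity has gone missing in the fragment. She can continue with synthetic peptides, comparing half-maximal concentrations for the burst as she trims. Her report should state that neither preparation caused visible death in tomato at the doses and times tested.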